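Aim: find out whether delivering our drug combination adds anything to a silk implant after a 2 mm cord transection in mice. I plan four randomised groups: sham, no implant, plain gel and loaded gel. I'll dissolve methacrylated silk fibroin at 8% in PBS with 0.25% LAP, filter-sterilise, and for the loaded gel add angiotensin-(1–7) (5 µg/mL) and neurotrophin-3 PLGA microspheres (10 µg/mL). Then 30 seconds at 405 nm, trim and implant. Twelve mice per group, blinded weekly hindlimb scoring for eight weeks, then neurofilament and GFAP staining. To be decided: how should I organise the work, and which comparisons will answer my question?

The comparison that answers the question is loaded gel against plain gel, since both share the injury, scaffold, photocuring and implantation. Plain gel against no implant shows what the silk contributes, and sham against no implant confirms the deficit.

One possible complication is that only the loaded gel contains PLGA, which could have effects of its own. However, a 2 mm gap in a mouse cord holds only a few microlitres, so the polymer dose is tiny, and its slowly released acid should be readily buffered. It is an implausible source of lasting motor recovery, and the microspheres are part of the delivery package being tested anyway.

Prepare both gels from the same silk batch, adding sterile drugs and microspheres after filtration, and cure and trim them identically. Balance all four groups across surgery days and cages, code the implants, and confirm complete transection in injured animals. Keep analgesia and bladder care consistent, and set exclusions and humane endpoints beforehand.

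Use the Basso Mouse Scale as the primary outcome, analysed with a repeated-measures model and a prespecified week-eight comparison. Quantify neurofilament and GFAP blind in matched sections, treating each mouse as one replicate.

The four-group design holds. Better hindlimb scores with loaded than plain gel would show that delivering the combination adds benefit, supported by more axons in the implant and less glial scarring. That conclusion applies to the two drugs together.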